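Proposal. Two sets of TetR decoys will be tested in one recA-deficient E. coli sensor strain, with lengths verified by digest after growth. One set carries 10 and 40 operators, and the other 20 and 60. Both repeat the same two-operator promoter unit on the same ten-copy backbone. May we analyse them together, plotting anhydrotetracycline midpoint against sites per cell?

Review. Shortened arrays would corrupt the counts, but the digests cover that. Pooling also treats sites from different constructs as interchangeable, which can fail when their local context differs, possibly through interference from transcription initiation. Bare operators take up TetR more effectively than those within promoters, so a mixture of those designs would not belong on one curve.

No such mixture exists here. Every array repeats one unit, with the same promoter context and spacing, and the two sets amount to a single length series. Analyse them together at 100, 200, 400 and 600 sites per cell, with the empty backbone as zero, and plot the fitted midpoints as intended.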